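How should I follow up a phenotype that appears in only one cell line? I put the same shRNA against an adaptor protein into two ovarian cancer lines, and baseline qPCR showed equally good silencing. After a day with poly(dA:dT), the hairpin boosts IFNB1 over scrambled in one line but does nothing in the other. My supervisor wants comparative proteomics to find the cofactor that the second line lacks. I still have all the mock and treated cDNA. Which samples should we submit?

A split like this can arise because the cells are wired differently, or because silencing survives stimulation in only one of them. Poly(dA:dT) can restore a hairpin's target within 24 hours, partly in one background and completely in another, with no movement in scrambled cells. Baseline qPCR looks identical under both explanations, so you could end up hunting a cofactor that does not exist.

Before submitting anything, run adaptor primers on the treated cDNA. Here is the full sequence of checks.

1. For each background, measure the adaptor, IFNB1 and a reference in scrambled and knockdown samples, both mock and treated.
2. Define ΔCq as gene minus reference. For each treatment, the adaptor fraction left is R = 2^−(ΔCq_knockdown − ΔCq_scrambled). The number you most need is R in the treated samples of your second line.
3. Fit hairpin, treatment and their interaction to the ΔCq values of each gene. Display the groups relative to mock scrambled so you can see which one shifted.
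4. If that R is close to 1, you have not yet shown that the lines differ in their need for the adaptor. Try several harvest times and DNA doses, tracking transcript and protein, to find sustained depletion with a clear but submaximal response.
5. Above all, if it rebounds, knock the adaptor out in both backgrounds so that the comparison no longer hinges on RNAi. Overexpress it as well, expecting less IFNB1 from a true suppressor.
6. Before focusing on STING partners, check with cGAMP or a STING knockout. Your stimulus can signal through RIG-I as well.

Proteomics becomes worthwhile if the split persists with the protein absent throughout, although saturation, bypass and redundancy would still be candidates.

Bear in mind that rebound rests on scant mRNA evidence. Seeing it would not prove that protein returned, that it caused your null result, or that interferon feedback drove it.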